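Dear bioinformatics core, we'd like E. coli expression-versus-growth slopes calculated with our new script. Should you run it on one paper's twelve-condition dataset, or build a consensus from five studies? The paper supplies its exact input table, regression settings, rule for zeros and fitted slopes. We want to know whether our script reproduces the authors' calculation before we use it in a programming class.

Undetected proteins would ordinarily be the first concern, but you can copy the authors' rule for zeros. Relying on a lone study also looks risky, because its peculiarities run through all its measurements and escape its standard errors. Growth slopes often differ in sign between studies, probably from both noise and regulation, and this can mask or flip a trend along the chromosome.

For that to mislead you, however, your conclusion would have to reach beyond the dataset. Yours is about whether two programs turn the same numbers into the same slopes. A biologically unrepresentative slope should be reproduced just as exactly as any other, whereas a consensus would differ from the published values even if your code were perfect.

We'll run the one dataset with the authors' settings, and compare the slopes gene by gene, to the precision that they printed.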